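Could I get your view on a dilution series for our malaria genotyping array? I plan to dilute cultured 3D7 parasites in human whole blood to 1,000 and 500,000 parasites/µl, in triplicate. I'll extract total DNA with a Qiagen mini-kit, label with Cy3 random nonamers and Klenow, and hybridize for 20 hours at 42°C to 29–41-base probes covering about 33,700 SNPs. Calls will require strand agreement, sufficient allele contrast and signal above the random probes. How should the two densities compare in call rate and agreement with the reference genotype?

At first sight, both densities contain the same 3D7 genome, so I'd expect the same genotypes, with somewhat weaker signal at the low end. But you're extracting total DNA from whole blood, and random nonamers will label human DNA too, so the proportions matter.

Roughly 5,000 white cells per microlitre, at about 6.5 pg each, contribute some 30 ng of human DNA. A parasite genome weighs about 25 fg. Assuming mostly rings, 500,000 parasites give around 12 ng, or a quarter to a third of the total. At 1,000 parasites, you have about 25 pg, which is less than 0.1%.

Could probe specificity rescue that? I doubt it. With human DNA in more than a thousandfold excess, almost all the label goes into human sequence, and even weak cross-hybridization to short probes can overwhelm the single-base contrast. Your filters should turn much of that into missing calls, but some wrong ones will pass, because cross-hybridization can be reproducible and affect both strands. Loading more DNA wouldn't improve the ratio.

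So the densities won't perform alike. I'd expect good call rates and close agreement with 3D7 at 500,000/µl, but far fewer calls, and poorer agreement among those remaining, at 1,000/µl. I'd add a leukocyte-depleted series and an uninfected blood control, amplifying after depletion if DNA is scarce. As planned, the low point mainly measures interference from human DNA.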